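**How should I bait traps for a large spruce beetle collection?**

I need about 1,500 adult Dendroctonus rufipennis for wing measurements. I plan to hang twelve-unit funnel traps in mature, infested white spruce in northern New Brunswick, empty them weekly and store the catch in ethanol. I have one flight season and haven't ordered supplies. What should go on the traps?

**Best answer**

Your yield depends on imitating a signal that varies from place to place. A stock imitation can differ from what the local animals send, and so may draw far fewer than it could.

Here the stock product is the Atlantic lure, containing frontalin, seudenol and spruce terpenes. Despite its name, it is a poor match for eastern pheromone production, which is probably why it catches modestly in New Brunswick. Ordering it could leave you well short.

Use MCOL, seudenol and spruce terpenes, with no frontalin. This follows what eastern beetles emit, and you can expect roughly four to ten times the catch. The evidence is geographically narrow, so confirm the gain early by pairing some traps with Atlantic lures, at least 15 m apart, with identical terpenes. Then divide 1,500 by the expected seasonal catch per trap to set your trap number.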